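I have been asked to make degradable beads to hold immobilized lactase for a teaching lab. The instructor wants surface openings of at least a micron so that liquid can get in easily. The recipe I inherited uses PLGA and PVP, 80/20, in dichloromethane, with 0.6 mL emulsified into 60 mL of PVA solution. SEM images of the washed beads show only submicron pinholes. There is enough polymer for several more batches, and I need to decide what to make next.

What stands out is that 0.6 mL in 60 mL is only 1% oil to water. That keeps dichloromethane at or below its solubility of roughly 1–1.5%, which sounds sensible if the aim is to harden droplets before they lose PVP. But the largest pores form somewhat above saturation, at about 2–2.5%. I need around twice the oil: 0.02 × 60 mL = 1.2 mL.

I mustn't be generous, though. By 3%, just 1.8 mL here, pores become small again or disappear.

Could I simply etch the existing beads in sodium hydroxide and ethanol? Beads made at 1% tend to stay mostly submicron, and prolonged etching can destroy their cores, so remaking them is the better use of my time.

The window has thin support and could shift with our polymer grade or mixer. I'll prepare 0.9, 1.2, 1.5 and 1.8 mL batches with everything else fixed, measure several beads from each by SEM, and check by FTIR that the PVP is gone. If the openings still need enlarging, I'll raise the PVP fraction afterward. Lactase loading will need its own test.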